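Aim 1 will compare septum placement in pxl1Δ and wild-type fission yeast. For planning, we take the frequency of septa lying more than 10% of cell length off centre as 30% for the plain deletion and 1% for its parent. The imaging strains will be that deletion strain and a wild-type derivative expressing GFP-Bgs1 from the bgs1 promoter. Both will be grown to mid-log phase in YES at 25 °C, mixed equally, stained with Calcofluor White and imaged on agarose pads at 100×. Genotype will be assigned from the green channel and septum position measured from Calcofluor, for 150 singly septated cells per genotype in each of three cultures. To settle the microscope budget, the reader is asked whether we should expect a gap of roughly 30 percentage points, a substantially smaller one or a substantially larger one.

The planning figures give a gap of 29 percentage points, so the issue is whether the imaging design changes either frequency. Bgs1 builds the primary septum and cooperates with Pxl1 in stabilising the ring, so a mildly impaired GFP fusion could aggravate the deletion phenotype. Here, however, the tag is only in the wild type, and the mutant is the same plain deletion to which the 30% applies. To narrow the gap even to 20 points, the tag would have to raise the wild-type frequency from 1% to 10%. That is implausible for a generally functional fusion expressed from its own promoter with Pxl1 intact.

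Assigning mutants by absence of fluorescence could let dim wild-type cells dilute that class. Yet if one wild-type cell in ten were missed, with similar numbers of septated cells from each strain, the mutant frequency would fall only to about 27%. GFP-Bgs1 concentrates at the septum in the very cells being scored, and Calcofluor is separable from GFP with ordinary filters, so much greater misassignment is unlikely.

Slower separation could enrich mutants among septated cells, but a fixed count per genotype removes that imbalance. Excluding multiseptated cells could remove some severe cases, although placement is normally scored on single septa and nothing suggests that the planning figure was defined differently. For a typical 14 µm dividing cell, the threshold is 1.4 µm, well above the optical resolution of about 0.25 µm, and both genotypes are measured with the same stain.

With 450 cells per genotype, the sampling error of the difference is about 2.2 points. Variation between cultures will add to this, but would have to be several times larger to obscure the effect.

The budget should assume a gap of roughly 30 percentage points, with high confidence given the planning frequencies, and the design can proceed as written.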